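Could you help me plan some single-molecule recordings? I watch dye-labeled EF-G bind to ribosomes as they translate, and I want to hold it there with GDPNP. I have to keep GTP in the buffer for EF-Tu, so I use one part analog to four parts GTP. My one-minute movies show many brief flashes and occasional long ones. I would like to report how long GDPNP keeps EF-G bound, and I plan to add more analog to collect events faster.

Long flashes arise when EF-G carries GDPNP and cannot hydrolyze it. The factor appears to escape by swapping analog for GTP while still on the ribosome. Capturing another GDPNP renews the stall, so extra analog can make these events several times longer as well as more common.

Run at least three analog:GTP ratios, perhaps 1:4, 1:1 and 4:1, at constant total nucleotide, plus GTP alone. Record for several minutes, and dim the laser until the bleaching lifetime is about ten times your longest expected lifetime.

Fit each condition to two exponentials by maximum likelihood, treating truncated events as censored. Above all, give each ratio its own slow lifetime and slow fraction, because pooling would hide the trend.

If only the fraction rises, the data fit an intrinsic lifetime, with EF-G leaving while it holds analog. If the lifetime rises too, exchange is supported, and you should quote each lifetime with its ratio. Exchange is only inferred from kinetics, so check long flashes for gaps that could mean one protein replaced another.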